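When is a disabled component really gone? Colicin N, an antibacterial protein, needs a surface sugar to make E. coli leak potassium. Deleting the enzyme that attaches the sugar stops the leak, but deleting one that supplies it barely helps, possibly because enough receptor survives. Where molecules are plentiful, a small remainder can act like a full supply.

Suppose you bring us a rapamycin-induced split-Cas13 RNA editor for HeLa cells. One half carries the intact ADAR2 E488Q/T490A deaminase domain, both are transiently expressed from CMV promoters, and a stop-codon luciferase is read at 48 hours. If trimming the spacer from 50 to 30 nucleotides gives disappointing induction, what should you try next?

Withholding rapamycin resembles cutting the sugar supply: it hinders the process without removing the working molecule. Here that molecule is an abundant, fully active deaminase, so we would suspect a raised baseline that is hiding good induction.

In light-controlled versions, overexpressed hyperactive deaminase repairs the reporter with no guide, and the guide adds little. E488Q/T490A raises both leak and induced editing. To check your version, omit rapamycin and compare reporter alone, reporter plus deaminase half, those plus guide, and the complete editor. If the first addition causes most of the rise, stop trimming. Compare wild-type and hyperactive deaminases at matched expression, and keep the best induced-to-uninduced ratio that still gives enough editing.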